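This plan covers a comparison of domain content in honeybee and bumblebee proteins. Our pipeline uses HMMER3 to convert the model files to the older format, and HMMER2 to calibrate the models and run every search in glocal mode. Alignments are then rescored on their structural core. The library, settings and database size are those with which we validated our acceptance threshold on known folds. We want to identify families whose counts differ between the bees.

We will apply the existing threshold to both species. Program-specific thresholds become necessary when core-rescored hits come from both HMMER2 glocal and HMMER3 local searches, since the latter's false matches tend to receive smaller E-values. In this pipeline HMMER3 only converts files. Every alignment comes from HMMER2 under the validated conditions, so that mismatch cannot occur.

Accepted domains will be counted by family and species. We will then review the alignments behind the largest differences and report the counts together with the threshold used.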